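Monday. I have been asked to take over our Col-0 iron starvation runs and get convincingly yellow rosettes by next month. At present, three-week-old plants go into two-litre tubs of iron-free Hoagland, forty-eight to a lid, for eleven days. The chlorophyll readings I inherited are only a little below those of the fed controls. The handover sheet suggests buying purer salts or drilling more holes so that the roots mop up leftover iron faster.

Two litres among forty-eight plants is about 42 ml apiece, which catches my eye first. Supply per plant is concentration × volume ÷ plant number, so each gets roughly a tenth of the manganese and zinc it would have alone in 400 ml. Starved roots turn on IRT1, which carries both metals, and NRAMP1, which carries manganese, and their build-up seems to cause part of the yellowing. More holes would probably give me greener plants.

I'll aim for five plants per tub and find more tubs. If shelving runs out, twenty per tub should still show clear symptoms. Manganese, zinc and sulphate stay at normal strength, and every tub gets changed on the same days, including fed controls at matching density.

The evidence is too narrow to tell me how much I'll gain, so I'll pilot five, twenty and forty-eight per tub and compare chlorophyll per area in newly formed leaves. If the sparse tubs also stay green, I'll get leaf manganese, zinc and iron measured before spending anything on salts.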